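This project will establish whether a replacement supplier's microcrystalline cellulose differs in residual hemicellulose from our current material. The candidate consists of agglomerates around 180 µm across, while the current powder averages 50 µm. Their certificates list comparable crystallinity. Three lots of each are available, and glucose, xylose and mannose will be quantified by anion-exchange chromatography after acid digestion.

**Preparation.** A conventional one-hour swell may leave the candidate partly undissolved despite its comparable crystallinity, creating an apparent hemicellulose enrichment. We will therefore ball-mill and dry it, then compare four-hour and one-hour swells, using the current powder as a control.

Accurately weighed triplicates of about 5 mg will be thoroughly wetted with 50 µL of 72% (w/w) sulfuric acid and held at room temperature. After careful addition of 1.45 mL of water, tubes and sugar recovery standards will be autoclaved for one hour at 121 °C. Any sediment after centrifugation will be recorded.

**Calculation.** Polymer percentage equals 100 × concentration × hydrolysate volume × dilution factor × anhydro factor ÷ (dry mass × fractional standard recovery). Hexoses take a factor of 0.90 and pentoses take 0.88. Totals will not be normalised.

**Decision.** Because four hours has little validation, we will adopt it only if glucose increases while xylose and mannose remain level. A deficit of several percent may persist. We will report it and examine lignin and extractives before blaming undissolved cellulose.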